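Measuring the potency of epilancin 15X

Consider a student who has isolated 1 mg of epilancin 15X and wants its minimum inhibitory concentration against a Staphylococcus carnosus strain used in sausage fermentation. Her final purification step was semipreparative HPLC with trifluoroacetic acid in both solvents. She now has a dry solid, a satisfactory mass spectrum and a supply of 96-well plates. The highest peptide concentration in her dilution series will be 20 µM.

Her first solvent should be 2 mM hydrochloric acid. She dissolves the milligram in 3 mL, freezes it, and lyophilizes it, performing the whole operation at least three times. Only afterward does she prepare and quantify a solution in sterile water.

Going straight to water seems reasonable because the wells would contain mere micromolar trifluoroacetate. However, this counterion accompanies the cationic peptide and causes its potency to be seriously underestimated. Hydrochloric acid releases it as volatile trifluoroacetic acid. The effect's mechanism and exact size remain unsettled, though she can measure the size by assaying both salts together.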